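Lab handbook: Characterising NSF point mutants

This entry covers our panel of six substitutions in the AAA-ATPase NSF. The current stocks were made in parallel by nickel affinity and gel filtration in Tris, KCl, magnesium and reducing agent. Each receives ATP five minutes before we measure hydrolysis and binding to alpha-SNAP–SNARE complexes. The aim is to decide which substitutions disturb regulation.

These purification buffers contain no nucleotide, which can create or conceal a mutant's apparent defect. Five minutes with ATP may not undo that.

1. Halve every cell pellet, including wild type, because any protein could be affected.
2. Purify one half without nucleotide and one with 1 mM ADP throughout, since neither condition is always better.
3. Equalise assay ADP, so that carryover cannot explain differences.
4. Compare mutants with identically purified wild type and report both conditions, because defects seen in both are more secure.

Pilot this first, as the evidence covers only one enzyme.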